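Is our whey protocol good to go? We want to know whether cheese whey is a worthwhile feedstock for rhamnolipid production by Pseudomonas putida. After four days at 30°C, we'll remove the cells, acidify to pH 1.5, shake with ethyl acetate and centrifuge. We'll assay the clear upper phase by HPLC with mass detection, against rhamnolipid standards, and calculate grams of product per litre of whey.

Best answer: Most people would warn about milk fat entering the extract, but your detector will distinguish that from rhamnolipid.

I'm more interested in your taking only the clear liquid from a mixture that may throw a solid. Target that associates with the solid gets discarded, and the assay never sees it. Protein purifiers meet this with complexes of the immune protein BAFF and a soluble receptor. For reasons unknown, these precipitate on ice, and keeping only the supernatant loses almost everything.

Your equivalent of their pellet would be an interphase between the water and the ethyl acetate. It probably consists of proteins and peptides that trap rhamnolipid, and whey brings plenty of both. I don't know how large your loss would be, but I suspect you'd underestimate production and might reject a good feedstock.

So run a pilot first, looking for the pH that minimises that layer. In minimal medium it is about 3, with product lost under both more and less acidic conditions. For whey, extract triplicates at pH 2, 3, 4 and 5, and inspect the boundaries.

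Assay the starting supernatant and both final phases, multiplying each concentration by its measured volume. Whatever is missing from the two phases estimates what the interphase holds. Peptide-rich media may form one despite pH adjustment, and over 98% can leave the water without all arriving in the solvent. Choose your conditions by the organic mass divided by the starting mass, and report that recovery with your yield.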